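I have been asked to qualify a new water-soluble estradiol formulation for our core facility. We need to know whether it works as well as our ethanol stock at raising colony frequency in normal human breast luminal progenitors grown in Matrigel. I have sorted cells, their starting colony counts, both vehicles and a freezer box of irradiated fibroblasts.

Most people would put fibroblasts in the gels, but these alone can nearly double progenitor frequency, making active and inactive stocks look alike. I'll seed 50,000 progenitors alone per 50 µL gel, where they should persist, and compare each stock with its vehicle, saving feeders for colony assays. Labs get mixed results, so I'll confirm survival and our old stock's effect first. I'll measure PGR, GREB1, H19 and ESR1 at 24 hours, possibly also on treatment day seven. PGR usually rises, but flat PGR and TFF1 alone won't disqualify cultures.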